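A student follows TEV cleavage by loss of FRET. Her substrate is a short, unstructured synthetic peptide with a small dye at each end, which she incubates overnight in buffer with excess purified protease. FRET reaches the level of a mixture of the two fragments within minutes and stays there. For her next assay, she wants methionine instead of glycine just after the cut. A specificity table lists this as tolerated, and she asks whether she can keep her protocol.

**Question 1. When would the table be a poor guide?**

It can mislead when cleavage is already slow, as it may be inside cells when a folded domain directly follows the site. Much of that substrate can survive overnight, and methionine at P1′ can then almost stop cleavage. The remedy there is to retain glycine and follow it with a charged spacer.

**Question 2. Does that concern apply to her substrate?**

It does not. Her peptide has no folded domain to obstruct the enzyme, and the digest finishes in minutes. Even a tenfold slowdown would fit comfortably within an overnight incubation. These are the kinds of conditions that the table describes.

**Question 3. How should she proceed?**

She should order the methionine peptide and digest it as usual, with no added spacer. As a routine check, she can divide its corrected FRET efficiency by that of an enzyme-free sample. One minus this ratio approximates the fraction cleaved, so a ratio close to zero confirms completion.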